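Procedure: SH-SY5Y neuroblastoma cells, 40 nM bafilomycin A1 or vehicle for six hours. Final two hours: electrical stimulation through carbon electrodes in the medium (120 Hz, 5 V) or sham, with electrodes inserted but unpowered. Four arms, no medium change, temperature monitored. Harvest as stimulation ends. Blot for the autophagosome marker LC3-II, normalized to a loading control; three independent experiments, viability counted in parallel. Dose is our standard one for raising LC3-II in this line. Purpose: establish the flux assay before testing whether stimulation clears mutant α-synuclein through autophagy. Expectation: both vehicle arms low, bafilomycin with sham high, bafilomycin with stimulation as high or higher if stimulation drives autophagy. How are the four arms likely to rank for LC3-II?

Both bafilomycin arms get four identical hours to accumulate LC3-II before stimulation starts. If the block holds, two more hours should leave the stimulated arm equal or slightly higher. But that assumes the drug survives in medium containing powered electrodes.

At 40 nM, I have only 40 pmol per millilitre, or about 25 ng. Five volts is well above the roughly 1.2 V needed to split water, and 120 Hz pulses could last long enough to drive electrode reactions. I don't know the current or waveform, but an average of 1 mA for two hours moves about 75 µmol of electrons, around a million times the drug in a couple of millilitres. Even a tiny fraction producing oxidants, including chlorine species from the medium, could destroy an unsaturated, pH-sensitive macrolide. Medium components will scavenge much of that, but the margin is large and no fresh drug is added.

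The sham covers passive adsorption to carbon but has no electrochemistry. Temperature and viability could also look normal while the drug disappears.

Would two hours be enough to see it? Bafilomycin binds tightly and reverses slowly, so recovery should be partial at best. Still, any drop in inhibition would slow accumulation, and reacidified lysosomes can degrade LC3-II within tens of minutes. Stimulation might itself induce autophagy, but without a block the extra LC3-II would largely turn over.

My expectation, with moderate confidence, is bafilomycin with sham highest, bafilomycin with stimulation lower, and both vehicle arms lowest and close together. That drop would not establish a change in autophagy caused by stimulating the cells. Before using the assay for α-synuclein, I'd stimulate cell-free bafilomycin medium and test whether it still raises LC3-II in fresh cells, against sham-treated drug medium and stimulated medium given the drug afterwards.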